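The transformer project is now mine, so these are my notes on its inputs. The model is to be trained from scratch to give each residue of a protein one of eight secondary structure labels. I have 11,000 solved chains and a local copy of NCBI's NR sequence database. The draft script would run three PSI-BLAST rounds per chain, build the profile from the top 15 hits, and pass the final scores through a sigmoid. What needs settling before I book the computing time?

The pairing of NR with a 15-hit limit stands out. A profile scores each amino acid at each position using related sequences, and in SecNet, a convolutional eight-state predictor, building it from only 15 NR hits costs nearly three percentage points of accuracy. With UniRef90, SecNet also loses nearly two points by using round 3 in place of rounds 1 and 2 together, and about half a point by applying a sigmoid. If my transformer responds similarly, this script would handicap it from the start.

I will prepare the candidate inputs this way.

1. I will remove the 15-hit limit and use an inclusion E-value of 0.001 as a workable setting.
2. I will search with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and write profiles with `-out_ascii_pssm`.
3. I will confirm that each round's hits yield a profile, reusing the last one if a search converges early.
4. I will join the two raw 20-column log-odds blocks into 40 features per residue and add my other inputs. The percentage columns stay out, since they cost SecNet two to three points.

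Labs get differing results with these choices, and the benefit is unsettled for a transformer, so a pilot comes before the full job. I will run one three-round search on a subset and save every profile. Then I will train on round 1, round 3 and rounds 1–2 stacked, each with raw and sigmoid scores, using a few random seeds. All six versions get the same validation proteins, and a paired bootstrap over proteins will estimate the noise. Final accuracy will come from a separate test set below 25% identity to the training and validation chains.

If noise could conceal a worthwhile difference, I will enlarge the pilot. Otherwise I will book time for the clear winner, even if that is round 3 with a sigmoid, and take the cheaper option in a tie.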